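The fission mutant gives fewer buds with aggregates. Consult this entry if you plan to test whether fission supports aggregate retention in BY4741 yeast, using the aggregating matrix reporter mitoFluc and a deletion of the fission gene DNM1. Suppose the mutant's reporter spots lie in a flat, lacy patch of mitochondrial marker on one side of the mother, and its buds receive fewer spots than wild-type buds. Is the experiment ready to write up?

The lacy patch is a mitochondrial net, and it makes this count insufficient for judging fission. In BY4741 dnm1Δ, mitoFluc aggregates lie mainly in nets and reach fewer buds, under either induced or constitutive expression. Changing the promoter will therefore not help.

Add dnm1Δ fzo1Δ, which also lacks an outer membrane fusion gene. Its mitochondria are tubular, and its buds inherit aggregates more often than wild-type buds. Delete DNM1 first and integrate the reporter last. Image all three strains with the marker, and score the share of all buds receiving any aggregate. Then compare mothers carrying equal numbers, since having more aggregates raises inheritance. Keep dnm1Δ in the report, because only that strain lacks just a fission gene.

A user asks, "Do we know why the two mutants go opposite ways?"

The reason is still open. The nets could be gathering aggregates and masking a defect, or losing FZO1 could harm retention in itself. In either case, publish both results and describe the double mutant as having lost fission and fusion together.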